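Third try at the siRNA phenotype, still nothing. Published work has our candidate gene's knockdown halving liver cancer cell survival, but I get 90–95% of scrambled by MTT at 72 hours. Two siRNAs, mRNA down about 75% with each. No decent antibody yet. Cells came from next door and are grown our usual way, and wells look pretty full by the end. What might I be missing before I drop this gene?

My first suspect is overgrowth: full control wells plateau and saturate MTT, letting knockdown cells catch up.

1. Seed a half and a quarter as many cells, keeping controls below 80% confluence, and count cells alongside MTT.
2. The protein may outlast its mRNA. Read at days 3, 5 and 7, retransfecting on day 3 and rechecking knockdown at the end.
3. Your cells may not share the dependency. Check STR identity and mycoplasma, and match the paper's line, medium and serum.

Test the first two together, including PLK1 siRNA to prove you can detect killing. If that works but your gene stays negative, try the paper's siRNAs and CRISPR knockout, since 25% residual expression may suffice. If verified knockout does nothing in their line, drop it, as the published effect may be off-target.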